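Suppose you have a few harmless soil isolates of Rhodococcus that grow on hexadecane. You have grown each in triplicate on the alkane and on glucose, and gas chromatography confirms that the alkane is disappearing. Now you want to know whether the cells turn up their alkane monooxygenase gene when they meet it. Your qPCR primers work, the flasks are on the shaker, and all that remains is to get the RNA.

These cells wear a waxy coat of mycolic acids, so your instinct will be to smash them. Yet steel beads mostly give degraded RNA or none, with shearing the likely cause of the damage. What opens them reliably is lysozyme, provided you use a great deal of it. An ordinary treatment, say 2 mg/mL for fifteen minutes, can fail completely.

So write this down. Take about 10 mg of wet cells, remove all the liquid, and resuspend them in 100 µL of lysozyme at 40 mg/mL. Leave them at 37 °C for one hour, without detergent. Then add the lysis buffer from a silica column kit and follow its instructions. The column matters, because the same digest put through TRIzol generally gives no intact RNA.

Finish with DNase and include controls without reverse transcriptase, since plenty of DNA can come through. Nearly every preparation should show distinct 23S and 16S bands on a gel, at a ratio near 1.4–1.5. The evidence comes from one laboratory, so try your own strains and kit first.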